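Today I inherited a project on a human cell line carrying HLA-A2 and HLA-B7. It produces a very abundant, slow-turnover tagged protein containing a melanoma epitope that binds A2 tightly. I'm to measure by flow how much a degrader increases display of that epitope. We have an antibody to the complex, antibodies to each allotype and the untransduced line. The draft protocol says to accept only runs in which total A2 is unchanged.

That rule could discard my successful runs. Peptides appear to limit surface class I, so destroying this much antigen could raise total A2. The evidence comes from mouse cells and is thin, so I'll check directly. After confirming that B7 doesn't bind the epitope, I'll stain both allotypes in both lines, with degrader and vehicle. An A2-only rise restricted to antigen-expressing cells would support added peptide supply. I'll subtract stained untransduced background from the complex signal and report totals separately, since dividing by A2 would shrink the induction.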